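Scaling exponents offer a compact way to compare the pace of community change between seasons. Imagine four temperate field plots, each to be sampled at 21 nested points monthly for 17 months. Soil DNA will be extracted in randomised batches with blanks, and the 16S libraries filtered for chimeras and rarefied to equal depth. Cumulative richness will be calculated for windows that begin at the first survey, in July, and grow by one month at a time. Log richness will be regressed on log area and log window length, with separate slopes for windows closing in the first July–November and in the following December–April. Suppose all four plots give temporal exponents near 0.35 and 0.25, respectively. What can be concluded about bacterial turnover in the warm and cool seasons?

Because every window starts in July, those closing in July–November are one to five months long, while those closing in December–April are six to ten months long and contain all the earlier warm-season samples. Season is therefore completely confounded with window length.

This matters because accumulation curves commonly flatten, even on log–log axes, as the readily detected taxa are used up and later samples mostly find them again. A fall from 0.35 to 0.25 could readily occur with constant turnover, or even from repeatedly sampling an unchanging community. Agreement among four plots does not help, since all share the same starting month, and rarefying each library leaves longer windows with more total reads.

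A seasonal comparison needs windows of equal length and effort, such as July–November and December–April with accumulation restarted for each, or dissimilarities between consecutive months within each season.

As calculated, the exponents show only that richness accumulates proportionally more slowly in longer windows. They do not establish that turnover is slower in the cool season.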